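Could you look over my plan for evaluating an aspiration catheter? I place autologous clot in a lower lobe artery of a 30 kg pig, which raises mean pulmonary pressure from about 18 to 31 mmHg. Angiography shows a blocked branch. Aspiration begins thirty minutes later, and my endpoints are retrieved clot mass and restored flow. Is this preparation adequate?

Most people would start with autologous clot, and here that is the right choice. It disappoints when an obstruction must persist for weeks, because the pig dissolves it. That is when long silk strands help. Your clot only has to stay for thirty minutes, and it is the material your catheter is designed to remove. Standardize its age, diameter and mass, confirm occlusion immediately before aspiration, and monitor systemic pressure and cardiac output throughout. Then weigh what you retrieve and repeat the angiogram and pressure measurement.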